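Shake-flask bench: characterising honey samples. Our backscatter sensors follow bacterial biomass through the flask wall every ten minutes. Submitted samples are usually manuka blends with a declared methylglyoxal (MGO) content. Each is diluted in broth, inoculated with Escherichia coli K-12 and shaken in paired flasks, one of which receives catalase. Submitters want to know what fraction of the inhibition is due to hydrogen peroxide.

The usual calculation assigns everything catalase removes to peroxide. This can overstate it, because catalase can also relieve inhibition by MGO alone, which catalase-only and peroxide-spike flasks cannot reveal.

1. Prepare artificial honey with matching MGO and dilute it like the sample, with and without catalase. This pair measures the extra rescue, for which no general correction exists.
2. Include untreated, catalase-only and sugar-only flasks to expose background effects.
3. Log 24 hours, since delayed cultures usually reach normal biomass and endpoints hide the effect.
4. Find when each flask reaches 10% of the untreated maximum blank-corrected signal. Subtract the time for broth with the same catalase treatment to get the delay, D. Exclude flasks that never cross, as their delay is unknown.
5. At each dilution, calculate P = D(honey) − D(honey + catalase) and R = D(MGO) − D(MGO + catalase).
6. Report a peroxide share of roughly (P − R)/D(honey) to P/D(honey). Unless P exceeds R beyond replicate error, no contribution is shown.
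7. Measure peroxide in diluted sample too, because this adjustment is unvalidated.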